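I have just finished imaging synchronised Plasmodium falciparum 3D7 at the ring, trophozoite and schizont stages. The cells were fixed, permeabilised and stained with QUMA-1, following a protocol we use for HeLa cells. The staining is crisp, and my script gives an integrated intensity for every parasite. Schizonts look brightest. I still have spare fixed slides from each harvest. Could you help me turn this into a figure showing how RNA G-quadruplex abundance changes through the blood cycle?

Plotting those intensities as RNA quadruplex abundance could pass off DNA replication as an RNA result. QUMA-1's selectivity in human cells does not seem to hold in fixed P. falciparum, where much of the signal is nuclear and DNase-sensitive and only part responds to RNase. Schizonts contain many genome copies, so they could be brightest without any extra folded RNA. Use your spare slides to find out what is glowing.

1. For every stage, assign permeabilised slides to buffer alone, DNase at about 0.12 U/µl, RNases A and T1, and both digestions together. Incubate for one hour at 37°C. Keep a further slide unstained.

2. Stain the four treated slides with 1 µM QUMA-1 and DAPI, and image everything at identical settings.

3. Check that DNase has removed the nuclear DAPI signal. If it has not, repeat the digestion before interpreting that slide.

4. Measure nucleus and cytoplasm separately wherever you can resolve them, using DAPI to find intact nuclei. Rings may be too small. Always compare treatments within one stage.

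5. Calculate the approximate fraction sensitive to each enzyme as (buffer-only − digested)/(buffer-only − unstained). Fluorescence left after the double digestion suggests nonspecific binding or incomplete digestion.

6. Build the figure around signal that is lost with RNase and survives DNase, and label it as candidate RNA quadruplexes. Show the controls beside it.

You cannot rescue the existing numbers with a standard correction. The overestimate looks substantial, but the evidence is thin and qualitative, so your own slides must establish its size. Telomeric DNA outshining sparse RNA quadruplexes is a plausible but unproven cause.

If the digestions are impossible, report QUMA-1 fluorescence that probably includes substantial DNA signal, and make no claim about RNA quadruplex abundance. Even with them, fixed cells cannot reveal how much RNA was folded in life.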